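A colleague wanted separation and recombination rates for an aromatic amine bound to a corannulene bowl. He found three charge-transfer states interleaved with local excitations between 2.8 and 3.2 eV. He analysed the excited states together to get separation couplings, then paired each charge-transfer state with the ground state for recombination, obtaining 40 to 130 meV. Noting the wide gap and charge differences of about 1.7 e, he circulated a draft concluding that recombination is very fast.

The conclusion is premature, because neither observation justifies the pairwise step. In two-state fragment charge difference, the gap multiplies whatever error neighbouring states introduce into the off-diagonal charge element. A charge difference of 1.7 e does not exclude such contamination. Recombination couplings can be exaggerated 30- to 100-fold, making rates roughly a thousand to ten thousand times too high. He has spent his care on separation, where couplings usually move threefold or less in either direction.

He should rebuild the full charge-difference matrix with the ground state alongside all low-lying excitations, including bright ones. Its eigenvectors define neutral (near 0) and charge-transfer (near ±2) blocks. Transforming the Hamiltonian to that basis and rediagonalizing within blocks leaves the desired couplings between them. Higher states should be added until recombination values hold steady.

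Not every laboratory finds this effect, and some of his channels may be unaffected. The revision should therefore show old and new couplings for each channel and check the overall rates against experimental decays.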